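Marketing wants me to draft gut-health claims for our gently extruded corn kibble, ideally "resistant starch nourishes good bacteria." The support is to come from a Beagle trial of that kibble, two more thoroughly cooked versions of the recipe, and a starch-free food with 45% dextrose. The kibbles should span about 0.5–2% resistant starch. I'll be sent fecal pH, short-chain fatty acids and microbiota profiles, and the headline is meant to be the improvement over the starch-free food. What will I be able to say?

An improvement figure comes from two groups, and it grows just as readily when the comparison dogs do badly. Beagles on that much dextrose and no starch get diarrhea, eat less and lose weight. Their fecal pH is higher, their short-chain fatty acids are lower by roughly two thirds, and their microbiota is very different. My own view is that the sugar pulls water into the gut and the diarrhea accounts for the fecal changes. I could end up advertising only that our dogs weren't ill.

The kibbles are the informative comparison. Across this range, versions of one corn recipe give similar total fatty acids and almost the same microbiota. Their pH and fatty acid proportions differ without following resistant starch, so I mustn't seize on one flattering number. Not every lab finds the same thing, which means I have to check our own data on both counts.

Here is what I need:

1. Above all, I need stool scores, fecal dry matter, intake and weight for every diet.
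2. If feeding hasn't begun, I'll ask for a few dogs to get the control for up to two weeks, compared with their regular food. Stools should score 3.5–4 on the scale from 1 (liquid) to 5 (hard). Repeated scores below 3, or sinking intake and weight, end the pilot.
3. A control that passes stays. If it fails, I'll suggest pregelatinized starch instead of dextrose. I can't promise that will cure it, so it gets piloted too.
4. I want resistant starch measured in the finished foods, and every diet compared with every other.
5. If the trial is over and the controls had diarrhea, our dossier will state that and analyze the tolerated foods separately.

I'll hold the headline for now, and draft a resistant starch claim only if a benefit tracks its measured content among foods the dogs tolerated.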